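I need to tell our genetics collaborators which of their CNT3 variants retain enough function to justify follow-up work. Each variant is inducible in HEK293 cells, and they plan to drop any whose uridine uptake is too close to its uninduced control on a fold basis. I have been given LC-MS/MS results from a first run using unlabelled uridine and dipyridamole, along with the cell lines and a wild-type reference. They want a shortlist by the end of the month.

My shortlist depends on those denominators. Dipyridamole can raise control uridine disproportionately, possibly by retaining the endogenous pool, so a partly active variant could look dead. Before dropping any, I will check this in wild-type cells using no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and 5 µM dipyridamole, each with substrate-free blanks that I inspect without subtracting. I will rerun the variants under the condition with the widest induced/uninduced ratio, probably NBMPR, and base the cutoff on known-good cells tested alike. Any follow-up with another substrate needs its own inhibitor comparison.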